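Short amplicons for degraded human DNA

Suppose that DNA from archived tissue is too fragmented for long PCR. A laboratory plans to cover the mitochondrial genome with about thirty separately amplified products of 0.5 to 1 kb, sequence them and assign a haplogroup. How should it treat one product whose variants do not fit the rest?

Assemblies that mix DNA sources also arise with amplicons this short, and they are harder to detect. With 3 kb fragments, the lone misfit can be the only one from the intended sample, so reproducing it does not validate the others. Take the same precaution as a starting point here. From stock DNA, with a blank, re-amplify the whole misfit product and another product carrying markers of the majority lineage. If the fresh sequence contradicts that majority, resequence the complete genome before giving it a haplogroup.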